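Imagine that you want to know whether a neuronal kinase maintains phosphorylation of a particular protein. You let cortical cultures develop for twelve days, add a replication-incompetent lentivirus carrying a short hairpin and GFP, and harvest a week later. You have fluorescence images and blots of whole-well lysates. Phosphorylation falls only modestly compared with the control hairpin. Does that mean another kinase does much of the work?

Before you answer, ask how many neurons received the hairpin. If a third were missed, roughly a third of the neuronal signal would survive even perfect knockdown. So count GFP among NeuN-positive cells first.

Why would neurons be missed? As they mature, they wrap themselves in a matrix rich in hyaluronan, and its gaps can be narrower than your vector. You can open it with hyaluronidase. Dissolve the bovine testicular enzyme on the day, at 90 U/mL in complete medium, and add one volume, warmed, to two volumes of conditioned medium, allowing for the vector. Add the vector immediately and leave everything for two days or more. At that final 30 U/mL, you should reach more neurons without detectably killing more.

Treat both hairpin groups identically, and keep enzyme-free wells, because hyaluronan affects synaptic function and could shift your phosphorylation signal. The method rests on few replicates, so verify survival too. After seven days, measure coverage and knockdown again. Only then can you judge whether the remaining signal calls for a second kinase.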